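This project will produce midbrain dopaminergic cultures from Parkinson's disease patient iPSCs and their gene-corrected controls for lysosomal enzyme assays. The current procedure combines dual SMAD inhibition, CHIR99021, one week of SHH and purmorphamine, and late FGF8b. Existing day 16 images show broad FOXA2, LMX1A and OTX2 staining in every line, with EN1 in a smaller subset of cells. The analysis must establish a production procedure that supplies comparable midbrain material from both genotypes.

The primary endpoint will be 100 × (EN1/LMX1A double-positive nuclei ÷ all nuclei). FOXA2, LMX1A and OTX2 percentages alone will not qualify a procedure, because they can plateau while further Hedgehog stimulation still increases the EN1 fraction. Transcript abundance will be supporting information only.

The primary contrast will be one week of purmorphamine against 2 µM maintained from day 1 through day 16. Both arms will share that concentration, all other factors and the fixation day. Because evidence for extension is sparse, each line will contribute at least three independent differentiations, and we will report the paired difference from each.

We will adopt the duration that consistently gives the higher endpoint, provided FOXA2 is preserved, EN1-positive cells co-express OTX2, and GBX2 and KROX20 remain low. Low EN1 will not be attributed to genotype until early withdrawal has been examined along with WNT and FGF8 settings. Any changes to harvest timing or CHIR will be evaluated separately afterward. Enzyme assays will begin once matured TH-positive neurons are confirmed to retain EN1 and FOXA2.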